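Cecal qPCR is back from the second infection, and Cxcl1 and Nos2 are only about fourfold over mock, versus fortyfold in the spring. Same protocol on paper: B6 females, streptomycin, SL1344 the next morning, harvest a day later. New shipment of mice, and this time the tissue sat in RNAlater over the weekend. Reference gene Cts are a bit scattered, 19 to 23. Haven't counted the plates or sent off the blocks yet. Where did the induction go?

My best bet is that the new mice really were less inflamed. Shipments differ in microbiota, and flora that survives streptomycin can slow colonization or delay colitis. A weekend in RNAlater is normally harmless, especially at 4°C, although your reference spread represents up to sixteenfold in template and needs checking.

Count the plates first. Expect around 10^8 to 10^9 CFU/g of cecal contents. Low or patchy loads point to the streptomycin, inoculum or competing flora. Send the blocks today too, since normal histology despite high loads implicates the mice, while florid colitis implicates the RNA or sampling.

Meanwhile, compare mock delta Cts with the spring values, because a raised baseline also shrinks fold change. If the samples with reference Cts of 22 to 23 are the weak responders, check RNA integrity, test a 1:10 cDNA dilution for inhibition, and rerun with equal DNase-treated input, a second reference gene and spring cDNA. Lipocalin-2 on any frozen feces gives an independent answer within a day.

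Next time, use fresh streptomycin a full 24 hours ahead, back-plate the inoculum, and put rinsed, thin tissue into ten volumes of cold RNAlater. If the mice prove responsible, pilot a few from the vendor room that supplied the spring batch, or harvest at 48 hours. Pretreating with 20 mg oral ampicillin instead can also bring colitis on sooner, but it needs an ampicillin-resistant SL1344 derivative, and with wild type the gain may be modest by 24 hours.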